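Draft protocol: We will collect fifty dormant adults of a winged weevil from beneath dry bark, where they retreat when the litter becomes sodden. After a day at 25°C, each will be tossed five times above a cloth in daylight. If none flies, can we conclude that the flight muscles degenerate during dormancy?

Comments: The draft infers inability from a setting stripped of the animal's usual cue for moving. Responses that need a second signal disappear without it, even when the machinery is sound. Activating spinal astrocytes, for example, makes male rats oversensitive to touch, but may fail if they are dosed under anaesthesia, probably because normal sensory input is missing.

For these weevils, wetness could be that input. If so, tossing would undercount fliers, and intact muscles would be reported as wasted.

Dormant darkling beetles can ignore tossing yet fly off a wet tile, probably to reach dryness. Whether weevils do likewise is only a suspicion, so check it:

1. Half cover an earthen tile with water in a tray, keeping it clear of the walls.
2. Put about twenty dormant weevils on its wet surface, and toss a separate group. Flight in either test demonstrates ability.
3. If none flies, check the setup with active adults and try another escape stimulus.
4. Claim muscle degeneration only after dissection.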